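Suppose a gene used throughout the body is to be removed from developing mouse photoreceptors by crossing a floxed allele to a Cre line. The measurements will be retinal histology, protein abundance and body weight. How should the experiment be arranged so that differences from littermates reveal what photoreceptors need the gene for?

A tissue can contribute to the phenotype when it both undergoes recombination and needs the lost function. For a widely needed function, the second condition excludes little, so attribution rests on the driver.

A promoter's name does not fix that driver's reach. The 12-kb Crx-Cre recombines in pigment epithelium as well as photoreceptors, whereas the 219-kb BAC-Crx-Cre recombines in neural retina without detectable epithelial activity. Their outcomes differ too. In HSP90α-null mice, HSP90β deletion by the 12-kb line gives whorls and stunting. Deletion by the BAC line leaves growth normal and early layering grossly intact, but most outer segments fail to form. This difference is not established for other essential genes, though the need to limit deletion applies to them.

Next, a whole-retina blot sums all cells, so protein retained in the inner retina can mask photoreceptor loss. Verification therefore requires stained sections.

Finally, late histology combines failed development with degeneration. It follows that you should use BAC-Crx-Cre, verify the construct, and stain and examine sections early, as postnatal day 9 allows for HSP90.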